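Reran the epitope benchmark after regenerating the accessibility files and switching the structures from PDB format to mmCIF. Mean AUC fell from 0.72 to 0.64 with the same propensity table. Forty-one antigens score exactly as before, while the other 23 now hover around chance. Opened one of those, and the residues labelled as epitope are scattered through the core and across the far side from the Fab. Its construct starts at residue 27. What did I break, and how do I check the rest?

You almost certainly have a residue numbering mismatch. An mmCIF file carries two schemes: auth_seq_id, which normally matches the old PDB numbering, and label_seq_id, which counts from 1 along the deposited sequence. If your labels use one and your coordinates the other, a construct starting at 27 is shifted by 26 residues, scattering the epitope just as you describe. The 41 unchanged antigens are probably those where the schemes agree.

On the antigen you opened, compare those two columns in the atom_site records and see whether undoing the offset puts the labels back under the Fab. Then compare the schemes for all 64. I'd expect them to disagree for just the 23 failures. For any exceptions, compare auth_asym_id with label_asym_id, since chain names can change too.

Fix it by identifying residues everywhere by author chain, author number and insertion code. Biopython's MMCIFParser uses author numbering by default, but other tools differ, so check each step. Avoid patching with a constant offset, which fails at insertion codes and numbering jumps. If the labels' origin is unclear, regenerate them from the mmCIF complexes with your original contact cutoff.

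The new accessibility files could have the same mismatch, although that alone wouldn't move your labels. Carry the amino acid name through every table, and make the script stop if names disagree or a residue goes unmatched. Also check that every epitope residue lies within your cutoff of the antibody, typically 4 to 5 Å between heavy atoms. Run both checks on the 41 good antigens too.

You should then recover 0.72, with individual AUCs matching the old run. If any still differ, compare old and new accessibilities residue by residue. A drop confined to the interface means the Fab was left in that calculation. Failing that, rerun the PDB versions with the new accessibility procedure to separate your two changes.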